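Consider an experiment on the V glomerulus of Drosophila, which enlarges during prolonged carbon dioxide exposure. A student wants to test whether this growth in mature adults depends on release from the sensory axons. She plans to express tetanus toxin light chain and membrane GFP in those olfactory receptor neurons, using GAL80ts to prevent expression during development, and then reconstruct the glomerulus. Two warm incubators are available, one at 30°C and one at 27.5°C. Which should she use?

When the measurement is anatomical, the right induction is the mildest one that demonstrably stops transmission. Tetanus toxin can injure olfactory receptor axons even when development is spared, so customary induction at 30°C may yield a small glomerulus through damage. Injury appears greater in young flies and at warmer temperatures, although this rests on anecdote from a single driver. Cooling probably helps by lowering toxin production, while the reason for an age effect is unknown.

A reasonable, unproven starting schedule is to rear at 17°C, keep adults there for eight days, and then give about four days of carbon dioxide or air at 27.5°C. Inactive-toxin controls receive identical treatment.

Two observations determine whether the schedule is usable. Projection neuron imaging must show a block, since a weaker driver may fail to silence at 27.5°C. Blind inspection must also show intact axons. Volumes should be compared raw, because normalizing within genotype conceals baseline shrinkage. The student should start with the cooler incubator and stay with it if both checks pass.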